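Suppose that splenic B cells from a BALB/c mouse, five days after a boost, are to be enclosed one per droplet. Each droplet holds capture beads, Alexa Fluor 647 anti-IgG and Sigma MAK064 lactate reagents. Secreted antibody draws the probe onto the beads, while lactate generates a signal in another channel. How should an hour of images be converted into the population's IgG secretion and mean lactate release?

Binding only redistributes probe within a droplet, so whole-droplet intensity, I, should stay nearly constant. With this kit, however, roughly 10–60% of occupied droplets fade, probably through oxidation, and their IgG becomes unmeasurable.

Assume for illustration that bead signal B and droplet signal shrink by the same factor, f. The usual ratio becomes fB/fI = B/I, concealing the loss. We must therefore follow I itself, about every ten minutes:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Occupied, kit-free droplets stay stable, so their losses describe ordinary variation. Their median plus three standard deviations sets the cutoff, usually near 10%. Flag larger losses and check their tracking.

If a fraction p is flagged, then:

Mean lactate = (1 − p) × unflagged mean + p × flagged mean.

Flagged cells tend to release more lactate, so the unflagged mean alone is too low. For IgG, the flagged mean is unknown, and substituting zero is unjustified. Hence report p, average lactate over both groups, record flagged IgG as unmeasurable, and obtain population IgG from a parallel kit-free run.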